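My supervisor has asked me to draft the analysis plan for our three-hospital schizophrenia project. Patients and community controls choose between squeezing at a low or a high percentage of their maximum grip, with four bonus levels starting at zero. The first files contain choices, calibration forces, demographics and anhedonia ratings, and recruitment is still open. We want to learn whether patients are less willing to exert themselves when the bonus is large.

One mixed model seemed enough until I considered people who squeeze hard on every trial, even for no bonus. They can be some three times as prevalent in patients, and Gaussian random effects may not accommodate them. They would lift the patient curve, suggesting extra willingness at zero and filling in the very deficit we are looking for. Published findings are uneven, so I must measure our rate.

I'll prespecify individual choice plots, separate flags for always-hard and always-easy responding, and a table of counts by group with Fisher's exact test. The logistic model will include group, bonus, their interaction, age, sex, hospital, and random participant intercepts and slopes. It runs on everyone as the primary analysis, then on unflagged participants. Each version must report group differences with confidence intervals at all four bonuses and for top minus bottom, plus the anhedonia association.

Removing people for their choices shifts the means by construction, so the counts must appear beside any deficit among flexible responders. I'll also compare flagged participants' symptoms and force with the others', allowing for diagnosis. While we can still recruit, I should ask for enough patients to spare a quarter.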